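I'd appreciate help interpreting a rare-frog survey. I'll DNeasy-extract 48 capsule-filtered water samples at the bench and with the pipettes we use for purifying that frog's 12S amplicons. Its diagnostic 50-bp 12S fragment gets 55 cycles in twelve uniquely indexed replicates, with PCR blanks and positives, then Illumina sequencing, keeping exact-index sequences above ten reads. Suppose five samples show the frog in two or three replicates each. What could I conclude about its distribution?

A 55-cycle PCR can turn a single template molecule into a strong product, and it cannot distinguish frog DNA from an earlier amplicon carrying the same primer sites. Finished reactions contain very roughly a billion or more copies per microlitre, so an invisible trace on a bench or inside a pipette can outnumber the genuine target in a water sample.

You would be extracting with the very equipment that handles that product, and your safeguards miss this route. PCR blanks bypass extraction, so they can stay clean while extracts are contaminated. Carryover receives valid indexes during PCR, has the correct sequence and easily exceeds ten reads. All twelve replicates also share one extract, so two or three positives are what you would expect from a few molecules of either origin.

You therefore could not conclude that the frog occurs at those five sites. Some detections might be real, but these data cannot tell you which.

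Before opening the capsules, move extraction and PCR setup to a room that has never held amplicons, with dedicated pipettes, filter tips and fresh reagents. Carry field blanks and extraction blanks through all twelve replicates. If the samples are already extracted, rerunning the same assay will not help. Treat the five sites as leads and resample them cleanly, ideally confirming with a second mitochondrial marker outside your 12S amplicon or with call and visual surveys.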